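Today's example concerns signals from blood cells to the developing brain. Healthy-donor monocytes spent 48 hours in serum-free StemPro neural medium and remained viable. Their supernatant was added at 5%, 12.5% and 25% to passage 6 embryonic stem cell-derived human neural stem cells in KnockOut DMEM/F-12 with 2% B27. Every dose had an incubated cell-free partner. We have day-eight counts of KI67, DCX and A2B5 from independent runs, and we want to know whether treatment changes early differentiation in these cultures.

Before you analyse such counts, ask whether the culture conditions could have concealed the answer. That can happen when the recipient cells sit in Neurobasal/B27, where division may slow while lineage markers stay still. It can also happen by twenty or thirty passages, when the glial response may be gone and the neuronal response weakened. Either would send us back to the incubator.

Now look at what we have. These are passage 6 cells in KnockOut DMEM/F-12 with B27, exactly the conditions we would have switched to. We can proceed with the ordinary analysis.

First, calculate the percentage of cells positive for each marker in each well, applying the same scoring rules to treated and control wells.

Second, pair each dose with its own cell-free control. Adding a quarter volume of another medium could change the cells by itself, and the pairing accounts for that.

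Third, plot the treated-minus-control differences against dose, keeping the runs distinguishable so that you can see whether they agree.

Fourth, fit each marker with the model percent positive ~ conditioning × dose + (1 | experiment). Include a donor effect if several donors contributed. We used one base and one passage, so neither needs a term.

Fifth, report the differences with confidence intervals and read them in the usual way. If DCX and A2B5 climb with dose, you have evidence of early neuronal and glial differentiation. If they stay level with narrow intervals, report no detectable change in these cultures. Wide intervals mean that the data cannot decide. Treat KI67 as a separate answer about proliferation.

Finally, keep the claim as narrow as the question. A general statement that monocytes have no effect would need working positive controls across media. Likewise, a rise in early markers would not establish mature neurons or glia, or tell you what happens in a living brain.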